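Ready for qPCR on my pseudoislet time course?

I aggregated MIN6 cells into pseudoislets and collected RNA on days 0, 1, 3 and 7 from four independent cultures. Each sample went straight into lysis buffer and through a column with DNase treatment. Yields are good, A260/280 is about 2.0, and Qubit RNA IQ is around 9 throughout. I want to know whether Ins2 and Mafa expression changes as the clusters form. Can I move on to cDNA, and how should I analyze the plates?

Yes, go ahead. An IQ score deserves suspicion when the RNA comes from pancreas or freshly isolated islets. Acinar cells in that material release RNase, and the dye score can stay acceptable even when the RNA is too fragmented to amplify well. As those cells disappear in culture, improving integrity can pass for rising expression, so such samples need electrophoresis first.

Your clusters are made from MIN6, a beta cell line. There is no acinar tissue on any day, and you lysed the cells promptly, so the ordinary workflow applies.

1. Reverse transcribe the same mass of every sample, for example 500 ng, using one master mix. Include controls without reverse transcriptase.
2. Run a cDNA dilution series for each primer pair and plot Ct against log10 input. Calculate efficiency as E = 10^(-1/slope) - 1. Aim for 0.9 to 1.1 and a single melt peak.
3. Amplify your targets and two or three reference genes in technical triplicate, with no-template controls. Keep all days from one culture on the same plate for each gene.
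4. Confirm that the reference genes hold steady across days, as you would in any time course.
5. Average the technical replicates, then subtract the mean reference Ct from the target Ct to obtain ΔCt.
6. Subtract the same culture's day 0 ΔCt to obtain ΔΔCt. With efficiencies close to 1, fold change is 2^(-ΔΔCt).
7. Do the statistics on ΔCt, with culture as a blocking factor. You have four biological replicates, however many wells you ran.

Present the fold changes with confidence intervals. In your methods, give the IQ scores and say that integrity was not confirmed by electrophoresis. If Ins2 or Mafa moves consistently against stable references, you can read that as a change in expression.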